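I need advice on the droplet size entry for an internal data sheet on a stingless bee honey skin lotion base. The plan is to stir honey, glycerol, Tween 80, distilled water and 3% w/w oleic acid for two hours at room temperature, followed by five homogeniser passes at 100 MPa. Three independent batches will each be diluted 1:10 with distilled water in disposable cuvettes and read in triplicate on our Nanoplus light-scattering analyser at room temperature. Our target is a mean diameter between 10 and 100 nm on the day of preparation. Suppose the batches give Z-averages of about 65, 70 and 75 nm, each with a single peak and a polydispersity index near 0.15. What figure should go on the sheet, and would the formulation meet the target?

Average the triplicate readings within each batch, then treat the batches as your three independent results. Values of 65, 70 and 75 nm give a mean of 70 nm and a standard deviation of 5 nm. Single peaks and a polydispersity index near 0.15 make the Z-average a suitable summary.

Since the analyser infers size from diffusion, could the true mean exceed 100 nm? It would have to read at least 30% low. Scattering strongly favours larger droplets, so the Z-average normally exceeds the number or volume mean. Residual honey and glycerol slow diffusion, which also makes droplets look larger if the software assumes the viscosity of water. Multiple scattering can lower the reading, but with such small droplets at roughly 0.3% oil, it is very unlikely to close that gap.

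Enter "Z-average hydrodynamic diameter 70 ± 5 nm (mean ± SD, three batches), PDI about 0.15, by dynamic light scattering at room temperature, diluted 1:10 in distilled water, day of preparation." The formulation would meet your target.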